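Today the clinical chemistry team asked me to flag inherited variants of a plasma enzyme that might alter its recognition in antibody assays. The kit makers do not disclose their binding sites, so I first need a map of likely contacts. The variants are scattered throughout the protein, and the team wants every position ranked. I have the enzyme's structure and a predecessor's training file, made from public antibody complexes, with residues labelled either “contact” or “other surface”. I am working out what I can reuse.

The label “other surface” tells me that the core was removed, although my ranking must cover it. I will return to the structures and recompute each amino acid's log(contact frequency/background frequency), with all non-contact residues in the background, before taking distance-weighted sums around each position. Such sums owe much of their accuracy to the compositional contrast between exterior and interior. Reusing this file and attaching an exposure score would not bring all of that back, so my variant flags would rest on a poorer map. Even then, high scores partly mean “surface-like”, and flagged variants will need assay testing.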